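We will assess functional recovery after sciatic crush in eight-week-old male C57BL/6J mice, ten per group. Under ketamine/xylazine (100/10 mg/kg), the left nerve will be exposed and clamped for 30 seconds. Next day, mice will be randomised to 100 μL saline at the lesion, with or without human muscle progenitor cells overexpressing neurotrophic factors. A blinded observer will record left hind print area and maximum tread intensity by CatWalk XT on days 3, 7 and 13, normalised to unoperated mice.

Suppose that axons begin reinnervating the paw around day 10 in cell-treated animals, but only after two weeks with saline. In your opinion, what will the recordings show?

The signal I am following starts with axons and ends as light scattered where a paw presses on glass. After a complete crush, the distal axons degenerate, toe spreading and ankle push-off fail, and the mouse shifts weight to its other limbs. Both print area and intensity should fall, whichever injection it received.

Could the procedure itself produce that deficit? Ketamine/xylazine wears off within hours, and 100 μL of saline, although large for the site, should be absorbed well before day 3. Wound soreness may add a little early on, and unoperated controls cannot separate that from the crush. But it would have to rival sciatic paralysis and persist unequally between groups to alter the comparison. Both groups have the same surgery and volume, and soreness should be largely gone by day 13.

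Next I ask whether arriving axons will translate into paw loading. New junctions need time to mature, and returning sensation can bring tenderness and guarding, which reduce both readouts. To reverse the result, guarding would have to unload the paw more than continued paralysis does. I cannot exclude that, but axons reaching the paw by day 10 should have reached the calf muscles earlier, giving treated mice several days to regain ankle support. I think tenderness and immature junctions are more likely to limit the gain than reverse it.

I therefore expect both groups to be well below unoperated values on days 3 and 7, with little difference between them. On day 13, cell-treated mice should show partial recovery, with larger prints and higher maximum intensity than saline mice, which will remain markedly impaired. The advantage will probably be modest, and treated values should still be below normal. That would reflect earlier recovery, since saline mice should also improve over the following weeks.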